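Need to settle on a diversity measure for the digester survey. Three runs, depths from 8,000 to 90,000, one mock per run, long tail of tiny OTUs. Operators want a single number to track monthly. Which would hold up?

Use inverse Simpson diversity. It is driven by the common organisms, so it barely responds to your uneven depths or the tail of tiny OTUs, and operators can read it as the effective number of dominant taxa. Exponential Shannon is the alternative if less abundant groups matter, but it is more sensitive to that tail. Avoid richness and Chao1.

Process all runs identically, average over repeated subsamples of 8,000 reads, and check that the three mocks give similar values.

Plot each digester against its own baseline, using a few replicate samples to establish ordinary noise. Treat a sustained change as a prompt to check volatile fatty acids and methane yield, since higher diversity does not automatically mean better performance.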